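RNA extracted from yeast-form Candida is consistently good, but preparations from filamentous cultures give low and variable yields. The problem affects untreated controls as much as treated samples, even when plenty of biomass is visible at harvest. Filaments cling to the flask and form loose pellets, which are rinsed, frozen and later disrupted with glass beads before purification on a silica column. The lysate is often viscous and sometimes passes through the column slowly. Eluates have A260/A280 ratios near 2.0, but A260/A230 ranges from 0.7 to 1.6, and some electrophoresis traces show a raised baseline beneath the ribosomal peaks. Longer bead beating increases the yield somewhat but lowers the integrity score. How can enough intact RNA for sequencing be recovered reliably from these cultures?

Your columns are probably overloaded with polysaccharide and debris, while clumped hyphae break unevenly. Use less biomass, grind it frozen and clean the lysate before it meets silica.

Collect the whole culture, including filaments scraped from the flask, by vacuum filtration. Skip the rinse and freeze a thin mat in liquid nitrogen immediately, since retained water dilutes the lysis buffer. Standardise by wet weight, as optical density is unreliable for hyphae.

Grind under liquid nitrogen and tip 30 to 50 mg of frozen powder into 1 mL of TRIzol. Without a mortar, bead beat in TRIzol for four to six 30-second bursts, cooling on ice between them. Clear at 12,000 g for ten minutes, extract with chloroform, mix the aqueous phase with an equal volume of 70% ethanol and load. Include DNase treatment, an extra wash and a dry spin, because guanidine carryover also lowers A260/A230.

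First try 15, 30 and 60 mg from one control culture. Better yield per milligram at lower input points to overloading. If viscosity persists, use hot acid phenol at 65 °C followed by precipitation with 2.5 M LiCl, which leaves most polysaccharide behind.

Aim for 500 ng by fluorometry and an integrity score of at least 7. Extract your yeast-form samples the same way so that the method does not confound the comparison.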